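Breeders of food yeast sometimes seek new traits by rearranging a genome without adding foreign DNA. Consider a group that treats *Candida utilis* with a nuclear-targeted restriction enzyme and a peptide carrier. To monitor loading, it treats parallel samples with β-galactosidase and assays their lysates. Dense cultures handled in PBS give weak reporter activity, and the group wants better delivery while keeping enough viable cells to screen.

Reporter activity after Xfect delivery changes little when this yeast's wall is removed. Making spheroplasts therefore offers no established advantage and weakens cells that must later form colonies. Suspension buffer has the greatest influence, and combining MES with a young culture gives around two and a half times the usual PBS signal.

Take intact cells from YPD at an OD600 under 1 and wash them into salt-free 10 mM MES, pH 6.0, at roughly 4 × 10⁷ per mL. Preincubate Xfect and cargo for 30 minutes at room temperature, using 4–5 µg of reporter or titrating the restriction enzyme around 50 µg. Treat for an hour at 20–37°C, rinse in PBS, and allow 30 minutes in YPD at 30°C before plating.

Reporter samples need five minutes in 1% trypsin in PBS at 37°C, then washing, to exclude surface activity. Run both cargoes without peptide as controls.

Generality across strains is untested, so check MES against PBS in early and mid-log cells. Finally, uptake does not prove nuclear access. Confirm that rearrangements map to the enzyme's recognition sites.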